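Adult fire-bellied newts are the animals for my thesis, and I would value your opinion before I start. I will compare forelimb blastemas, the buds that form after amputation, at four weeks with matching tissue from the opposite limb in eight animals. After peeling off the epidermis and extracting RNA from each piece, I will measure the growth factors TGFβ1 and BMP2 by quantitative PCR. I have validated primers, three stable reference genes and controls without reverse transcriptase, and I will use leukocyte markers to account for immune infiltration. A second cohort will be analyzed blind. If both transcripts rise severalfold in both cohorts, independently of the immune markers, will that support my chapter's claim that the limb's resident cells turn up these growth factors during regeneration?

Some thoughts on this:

Your PCR will report transcript abundance relative to reference genes across every cell in each piece of tissue. A rise could mean that the same cells are making more, or that the piece now contains different cells.

I see little to worry about in the measurement. Validated primers, three stable references and controls without reverse transcriptase make a severalfold artifact unlikely. Chance is also a poor explanation for a large effect in eight paired animals that repeats in a blinded cohort. The opposite limb might respond systemically to amputation, but a parallel response would shrink the difference.

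That leaves the question of whose RNA it is. Peeling removes the epidermis, and leukocyte markers track white cells, but neither accounts for red cells. Newt erythrocytes are nucleated and transcriptionally active, as are their thrombocytes. Amputation causes bleeding, clotting and vascular remodeling, so a small blastema could draw a much larger share of its RNA from blood than mature limb tissue does.

Could that produce a severalfold change? If blood cells supplied most of either transcript and their share of the RNA rose from 2% to 8%, you would see nearly a fourfold increase with no change in resident cells. The reference genes could stay steady because blood cells express housekeeping genes too, and leukocyte markers need not follow red cell accumulation. The second cohort would reproduce the same effect. I cannot say how much of either transcript blood contributes in your animals, but I cannot assume it is negligible.

So I am fairly sure that this result alone would support only enrichment of the transcripts in the blastema, with a real risk of crediting the wrong cells. Before starting, plan to reserve tissue from both limbs for in situ hybridization of TGFβ1 and BMP2, with a globin probe alongside your leukocyte markers. If the signal rises in mesenchymal cells outside vessels and clots that lack those markers, your chapter's claim will have the support it needs.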